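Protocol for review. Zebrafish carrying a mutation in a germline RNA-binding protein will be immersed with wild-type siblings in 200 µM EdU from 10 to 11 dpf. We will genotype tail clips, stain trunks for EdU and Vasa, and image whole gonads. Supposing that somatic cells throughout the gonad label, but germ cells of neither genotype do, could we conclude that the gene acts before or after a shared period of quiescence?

Comments. The usual worry, that the reagents never reached the gonad, is answered by the labelled cells throughout it. What remains is that a zero has two possible meanings, since scoring requires both replication and use of a supplied precursor. Whenever a test adds such a condition, capable subjects get grouped with incapable ones. Injured rats that refuse to grip a rotating rod, for instance, are easily recorded as unable to balance.

Germ cells that do not incorporate EdU would be the refusers here. You would infer a quiescent period that may not exist, and overlook any effect of the gene during it. Immersion at 8–13 dpf can leave dividing germ cells wholly negative despite strong somatic labelling, probably through poor incorporation, though this is unconfirmed. Findings elsewhere are mixed, so establish what happens in your stock before concluding anything.

1. Count germ cells in both genotypes at 8, 10, 12 and 14 dpf. If wild-type numbers increase, their EdU zero is an assay failure.
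2. Fix stage-matched 10 dpf larvae overnight in 4% paraformaldehyde at 4°C, and stain for Vasa and phospho-histone H3, which needs no precursor.
3. Develop the histone signal with tyramide, holding conditions constant.
4. Compare the percentage of germ cells with nucleus-wide signal between genotypes. Wild types can exceed half, so positives should be plentiful.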